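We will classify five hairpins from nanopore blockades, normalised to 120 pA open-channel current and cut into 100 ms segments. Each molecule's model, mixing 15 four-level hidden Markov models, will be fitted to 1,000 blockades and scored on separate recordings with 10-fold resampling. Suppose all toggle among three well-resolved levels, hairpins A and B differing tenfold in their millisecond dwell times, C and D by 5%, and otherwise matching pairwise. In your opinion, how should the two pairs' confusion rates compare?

With millisecond dwells, each 100 ms segment contains roughly tens to a hundred events, fixing its mean dwell time to about 10–20%. A tenfold difference far exceeds that scatter, whereas a 5% difference is buried in it. Training on 1,000 blockades sharpens the models but adds no events to a test segment.

Could four levels and 15 components be too coarse, concealing useful differences? Four levels already accommodate the three present, transition probabilities capture the dwell times, and the pairs otherwise match, so a richer model has nothing further to find.

A and B should therefore almost never be confused, while C and D should be confused often, roughly 40–45% of the time, approaching chance for that pair.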